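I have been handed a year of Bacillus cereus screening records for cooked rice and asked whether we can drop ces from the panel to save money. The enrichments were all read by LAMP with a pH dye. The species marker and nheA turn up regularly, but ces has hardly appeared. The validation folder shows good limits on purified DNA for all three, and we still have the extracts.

Before I call ces rare, I need to know that we could see it. Its primers alone might amplify in rice extract without making enough acid to shift the dye, and the folder cannot answer that. I will spike target-free rice in replicate at tenfold levels from 1 to 10,000 CFU, enrich it, and compare colour, gel and qPCR for each gene. A ladder from an unchanged tube would expose the problem. I will also retest our species-positive, ces-negative extracts by qPCR and base my recommendation on those counts.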